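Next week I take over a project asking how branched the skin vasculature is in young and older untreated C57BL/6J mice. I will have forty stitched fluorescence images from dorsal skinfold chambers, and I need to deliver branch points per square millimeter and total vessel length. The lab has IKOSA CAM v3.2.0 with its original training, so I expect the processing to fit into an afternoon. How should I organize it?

The usual routine is to run the batch and approve the overlays, but that would let through branch counts up to about ten times a person's. Even matching lengths would not validate them. This tool learned from chick membrane and fundus photographs, and the likely trouble is that it renders thick chamber vessels as meshes and marks junctions repeatedly. Differences in what people count could explain some of the gap too.

I will open the widest vessels first and look for junctions inside the lumen. For the actual measurement, I will exclude capillaries throughout, trace the remaining vessels, skeletonize the tracings, and divide the junction count by the area. I must do both age groups myself, because raters differ systematically. Forty images at twelve minutes each means about eight hours, which is workable, although hand counting is not proven more accurate.

Dividing the export by ten is no shortcut, because the ratio depends on who traces. I will deliver my own branch densities, with automated lengths once they agree with my tracings.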